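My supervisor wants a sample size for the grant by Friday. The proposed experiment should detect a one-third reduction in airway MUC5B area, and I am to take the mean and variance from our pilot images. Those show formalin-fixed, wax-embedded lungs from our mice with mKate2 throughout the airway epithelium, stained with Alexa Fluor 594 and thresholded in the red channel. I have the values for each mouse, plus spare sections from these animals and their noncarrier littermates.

Most people would put those values straight into a power calculator. But mKate2 fluorescence can outlast fixation, wax and dewaxing, so I may have measured epithelium plus mucin, inflating the mean and distorting the variance.

How much persists is uncertain, so I will compare DAPI-only carrier and matched noncarrier sections under identical Texas Red settings. If carrier epithelium is brighter, I will stain spares with Alexa Fluor 647, check that unstained carriers contribute practically no area there, and calculate the sample size from the new measurements.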